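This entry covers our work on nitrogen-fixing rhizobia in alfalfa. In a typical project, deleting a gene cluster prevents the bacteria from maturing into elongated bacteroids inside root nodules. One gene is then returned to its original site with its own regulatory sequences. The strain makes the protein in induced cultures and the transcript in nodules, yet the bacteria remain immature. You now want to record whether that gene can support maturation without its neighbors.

Before recording a verdict, measure the protein in bacteria recovered from nodules. A culture shows only what the construct can do in medium, and transcript does not establish that protein accumulates.

1. Restore the intact cluster in a separate strain, preserving order and spacing and ideally matching copy number. If it rescues, it shows an expression level that works. A cluster rebuilt from separate pieces may behave differently.
2. Inoculate plants with wild type, the deletion and both restored strains in the same run, so that growth conditions cannot explain differences.
3. Harvest when wild type normally makes the protein. Add a harvest before the strains diverge if expression begins that early, since a deficit then is harder to blame on arrest.
4. Release the bacteria and detect the protein by immunofluorescence, which resolves individual cells in a mixture. Include cultured single-gene cells at identical settings to confirm that staining works. Do not substitute growth in nodule extract, which may not reproduce the living host.
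5. Define background with nodule-derived deletion cells, because host material can add fluorescence.
6. Assign stages by size and shape, then compare intensity and percentage positive within each stage. Pooling would confuse fewer mature cells with weaker expression.
7. Record "insufficient in this background" only if the cluster rescues and the single-gene strain shows comparable protein at the proper stage and location. Only then has the gene had a fair test.
8. Otherwise, record "construct did not rescue, sufficiency unresolved." Missing protein in a stage that stains in controls points to the construct. If that stage is never reached, the absence may either explain the arrest or result from it. Consider redesigning, but remember that unregulated plasmid expression can cause its own phenotypes.

This precaution is borrowed from limited observations in Leishmania. Rhizobia regulate genes differently, so let the staining decide whether your strain has the problem.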